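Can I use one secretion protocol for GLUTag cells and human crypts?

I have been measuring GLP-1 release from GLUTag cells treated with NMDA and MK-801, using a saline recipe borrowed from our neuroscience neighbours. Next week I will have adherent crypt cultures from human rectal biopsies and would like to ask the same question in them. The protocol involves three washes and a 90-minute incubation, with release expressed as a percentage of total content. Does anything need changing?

Check whether that recipe contains magnesium. Salines for NMDA work often omit it to relieve channel block. GLUTag cells put up with this, but established crypts may float off soon after the buffer change, and having calcium in the solution does not reliably hold them down. Put 1.2 mM MgCl₂ in all three washes and the incubation.

Otherwise you risk both your biopsies and your interpretation. Your readout is 100 × supernatant / (supernatant + lysate), so crypts that secrete and then go missing before lysis make release look higher.

Magnesium does leave most channels blocked at rest, which makes a negative result inconclusive. If you want less, first set aside wells for a complete mock assay at 1.2, 0.6, 0.3 and 0.1 mM. Count attached crypts at the same positions before washing and at the end. Also measure LDH leakage, basal release and the forskolin/IBMX response, then pick the lowest dose that behaves like 1.2 mM. This matters because the evidence for detachment is informal and supplies no cutoff.

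If every reduction fails, keep the magnesium-free work in GLUTag cells, after verifying their receptor subunit expression.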